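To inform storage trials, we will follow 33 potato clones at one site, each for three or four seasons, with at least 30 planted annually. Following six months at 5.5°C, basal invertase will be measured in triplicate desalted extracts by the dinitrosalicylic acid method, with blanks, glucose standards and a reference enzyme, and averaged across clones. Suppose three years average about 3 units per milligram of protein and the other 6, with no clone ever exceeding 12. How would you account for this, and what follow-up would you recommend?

Let's first ask whether the changing clone list could double the mean. With about 30 clones, we need roughly 90 extra units in the total. Swapping three typical clones at 3 for three at the maximum of 12 supplies only 27. We need at least ten or so clones rising, so neither membership nor a few outliers explains it.

Next we can walk through the chemistry. Cold-stored tubers contain reducing sugars that react with dinitrosalicylic acid, but desalting removes them, along with small buffer reductants. Blanks cover residual colour and sucrose breakdown, while glucose standards and the reference enzyme track reagent and incubation drift. An error as large as the entire usual signal is unlikely to get past all of these.

Handling deserves a closer look. Basal activity is what remains with the potato's own invertase inhibitor present. That protein survives desalting, but vigorous blending or foaming can inactivate it, which a reference enzyme would not reveal. This could double activity, but deliberate inhibitor removal takes sustained agitation, and we would need substantially rougher treatment across many extracts in just one year. Nothing here suggests such a change.

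Our likeliest reading is therefore a real year effect shared by many clones. Heat, water stress or maturity at harvest can alter the balance of invertase and inhibitor that develops in the cold. We should compare each clone with itself across years, then check weather, harvest and store temperature records. We should also express activity per gram of tissue, to see whether protein content moved, and measure total activity after deliberate foaming. A higher total would point to more enzyme, while a higher basal fraction would point to less inhibition. Higher tuber glucose and darker fries would confirm that the change matters. The storage trials should span several seasons with common check clones, since one unusual year cannot identify the cause.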